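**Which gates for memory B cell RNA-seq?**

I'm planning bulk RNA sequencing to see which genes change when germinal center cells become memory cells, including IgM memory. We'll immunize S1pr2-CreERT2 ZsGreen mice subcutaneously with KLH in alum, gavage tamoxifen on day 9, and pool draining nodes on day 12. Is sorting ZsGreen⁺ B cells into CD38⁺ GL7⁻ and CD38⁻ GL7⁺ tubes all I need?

Your memory tube could blend two populations. Activated B cells get labeled too, and up to roughly half of labeled memory has barely divided lately and may not descend from germinal centers. Postponing tamoxifen won't fix that.

Not every lab sees the same thing, so run an IgD/IgM/CD80/PD-L2 stain first, including no-tamoxifen and adjuvant-only animals. Your gates are probably fine if green memory is mainly switched or CD80⁺ PD-L2⁺ and green CD38⁺ GL7⁺ IgD⁺ cells are rare. If not, sequence antibodies from green IgD⁺ memory. Substantial mutation across the board favors germinal center origin, but lots of near-germline sequences suggest a blend.

For a blend, sort by division, since switched gating loses your IgM memory and KLH bait can enrich the barely divided cells. Cross in Vav-tTA and tetO-H2B-mCherry. Inject 2 mg doxycycline intraperitoneally on day 6, then supply 1 g/L in 5% sucrose water until your day 12 harvest. Gavage 12 mg tamoxifen on day 9.

Collect green memory whose mCherry has fallen from follicular to germinal center levels, and treat those libraries as predominantly germinal center-derived.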